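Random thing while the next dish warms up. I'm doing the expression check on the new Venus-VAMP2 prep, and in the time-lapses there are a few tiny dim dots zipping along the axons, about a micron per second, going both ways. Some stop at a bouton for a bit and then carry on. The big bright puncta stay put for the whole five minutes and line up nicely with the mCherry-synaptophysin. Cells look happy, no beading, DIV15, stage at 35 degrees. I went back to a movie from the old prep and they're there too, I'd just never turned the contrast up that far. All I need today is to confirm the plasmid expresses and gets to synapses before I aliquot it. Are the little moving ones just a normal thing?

Yes, they're normal. They're almost certainly transport vesicles carrying VAMP2 along the axon, and about a micron per second in both directions, with pauses at boutons, is typical. They're dim because each carries far less Venus than a bouton's whole vesicle cluster.

You have what you need today:

- The plasmid expresses, and the cells look healthy.
- The bright, stable puncta line up with synaptophysin, so it reaches synapses.
- The old prep shows the same moving dots.

Go ahead and aliquot it. Small volumes at minus 20 °C will keep well and save repeated thawing. Keep one of today's movies with the prep number, DNA amount and imaging settings as a reference for the next batch.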